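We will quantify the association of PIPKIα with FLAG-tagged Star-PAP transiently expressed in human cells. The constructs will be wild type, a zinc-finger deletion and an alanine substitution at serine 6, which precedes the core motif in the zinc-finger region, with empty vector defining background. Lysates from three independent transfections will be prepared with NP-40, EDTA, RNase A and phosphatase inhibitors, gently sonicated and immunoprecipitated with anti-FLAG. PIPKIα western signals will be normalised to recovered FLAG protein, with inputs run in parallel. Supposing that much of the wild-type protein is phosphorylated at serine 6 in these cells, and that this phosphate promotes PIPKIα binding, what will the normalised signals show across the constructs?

Your comparison depends on the alanine removing the phosphate without wrecking the neighbouring zinc finger. To mislead you, it would have to unfold a substantial share of the domain. That is unlikely, because serine 6 lies before the core motif, is not one of the zinc-binding cysteines or histidines, and is being replaced with a small, conservative residue. A site that is extensively phosphorylated is also likely to be exposed or flexible. The deletion is a much blunter change, so it tells you about the region as a whole.

I also considered whether the wild-type complex will survive lysis. EDTA can remove zinc from some fingers, and it would have to strip most of this one to erase the contrast. However, folded fingers often release zinc slowly in the cold, and EDTA at the usual millimolar or so is commonly compatible with such immunoprecipitations. Meanwhile, your phosphatase inhibitors protect the modification, and EDTA helps by suppressing metal-dependent phosphatases. I would keep the preparation cold and reasonably brief, without changing the buffer.

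Under your assumptions, you should see the highest PIPKIα-to-FLAG ratio with wild type, a clear reduction with S6A, and a low signal with the zinc-finger deletion, probably near background if it removes serine 6 or the adjoining binding surface. S6A may retain some binding, since a phosphate that promotes an interaction need not be essential for it. Subtract the empty-vector PIPKIα signal before dividing by recovered FLAG, as that lane has no bait to normalise against. With comparable PIPKIα inputs, this pattern would support a serine 6-dependent association that is unlikely to be bridged by RNA, although the pull-down alone would not establish direct contact.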